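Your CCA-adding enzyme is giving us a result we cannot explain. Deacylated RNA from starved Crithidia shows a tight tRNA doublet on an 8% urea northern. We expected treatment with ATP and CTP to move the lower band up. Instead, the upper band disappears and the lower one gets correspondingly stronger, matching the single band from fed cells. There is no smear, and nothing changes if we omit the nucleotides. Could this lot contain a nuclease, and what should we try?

The enzyme is probably working, and your upper band is likely CCA-less tRNA. In starved Trypanosoma brucei, a Crithidia relative, tailless tRNA-Thr runs above intact tRNA on 8% urea gels, possibly because of residual folding. Repair then moves it down.

To check this for your tRNA, ligate an adapter to deacylated RNA using a splint requiring complete CCA. Only the lower band should shift. Keep some untreated RNA for 3′ end sequencing, which should show more tailless reads in starved cells.

I take it the doublet persists without nucleotides, which argues against a nuclease. If it still collapses:

1. Compare buffer alone, heated enzyme and active enzyme. Conversion in buffer suggests residual aminoacylation or a conformer, so repeat deacylation (pH 9, 37 °C, 30 minutes) and denature thoroughly.
2. If only active enzyme works, compare another lot and test a synthetic RNA oligo. Oligo shortening indicates nuclease contamination.
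3. If the oligo survives, add inorganic pyrophosphatase, because pyrophosphate can drive the enzyme backwards.

Include a CCA-less tRNA as a positive control, and send us the lot number and gel images.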